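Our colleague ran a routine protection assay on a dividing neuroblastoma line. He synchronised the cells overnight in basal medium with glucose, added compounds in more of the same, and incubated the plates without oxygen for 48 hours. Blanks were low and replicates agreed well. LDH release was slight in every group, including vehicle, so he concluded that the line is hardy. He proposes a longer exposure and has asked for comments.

The first thing to change is the absence of serum, both overnight and during exposure. Serum stimulates protein synthesis, which consumes much ATP. Without that demand, glycolysis may sustain the cells for days, so waiting longer could achieve little. With uninjured vehicle wells, this run cannot tell us whether the compounds protect.

He should repeat it as follows.

1. Start with actively growing cells and omit the starvation step.
2. Make fresh medium with the full 10% fetal calf serum and normal supplements. Both 1 mM pyruvate and 2 mM stable glutamine can stay. Prefer about 5.5 mM glucose and avoid crowding, as extra glucose or quiescence might postpone damage.
3. Hold the medium under 95% N₂/5% CO₂ for roughly 15 hours. Immediately before hypoxia, replace the old medium with 500 µL per well of a 24-well plate, including compound or vehicle.
4. Before screening, pilot hypoxic and normoxic plates with and without serum for 24, 48 and 72 hours. Injury may take about two days even in serum. Adopt conditions where it is unmistakable but submaximal.
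5. Read matching cell-free blanks to account for serum LDH, and lyse separate wells with Triton for every condition, since cell numbers will diverge. Percent release equals 100 × (sample − blank)/(maximum − blank).
6. Add a 5 µg/mL cycloheximide group, which should be protected. Check ATP per unit protein near 12 hours. Caspase-3 is an unreliable guide because it can remain inactive.
7. If damage is still slight, examine growth state and look for oxygen leaks. If a compound works, test whether it slows protein synthesis.

The pilot is essential because experience differs between labs. This behaviour is documented in one line, with a mechanism inferred from inhibitors, and some glioma and lung cancer lines die more under hypoxia when serum is reduced. It is not established when glucose is also removed.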